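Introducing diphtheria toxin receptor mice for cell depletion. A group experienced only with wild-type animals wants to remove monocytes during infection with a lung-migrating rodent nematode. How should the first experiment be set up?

Start with a small depletion and tolerability pilot in heterozygous CCR2-DTR mice, using three or four per group.

- Give uninfected mice diphtheria toxin at 10 ng/g intraperitoneally, and check blood and lung Ly6C-high monocytes at 24 hours.
- Then dose on days -1, 1 and 3 of infection. For Nippostrongylus brasiliensis, try 250 larvae subcutaneously before the usual 500, since depletion may worsen lung bleeding.
- Include toxin-treated DTR-negative littermates and saline-treated DTR mice.
- Weigh daily and check breathing twice daily, with agreed humane endpoints.
- Freeze single-use toxin aliquots, and arrange safety approval and staff vaccination checks.

Other CCR2-expressing cells, including some dendritic, NK and T cells, are also lost, so confirm key findings by monocyte transfer. If toxin is poorly tolerated, use Ccr2 knockouts.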